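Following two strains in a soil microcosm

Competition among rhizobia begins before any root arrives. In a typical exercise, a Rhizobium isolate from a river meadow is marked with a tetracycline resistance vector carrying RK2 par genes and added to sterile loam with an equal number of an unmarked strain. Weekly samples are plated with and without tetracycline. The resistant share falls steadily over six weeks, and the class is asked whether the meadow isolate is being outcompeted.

The decline alone cannot answer this. Some wild rhizobia lose par-stabilised vectors, and their unmarked descendants then pass for competitors. Keep the marked isolate alone in identical antibiotic-free loam. At each sampling, plate without selection and patch at least 100 colonies onto tetracycline to obtain the retained fraction, r. If retention stays near complete, the decline is real. If it falls, assign sensitive colonies from the mixture by genomic fingerprinting or, less exactly, divide resistant counts by r before subtracting from totals. Only a fall in the corrected share indicates weaker competition.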